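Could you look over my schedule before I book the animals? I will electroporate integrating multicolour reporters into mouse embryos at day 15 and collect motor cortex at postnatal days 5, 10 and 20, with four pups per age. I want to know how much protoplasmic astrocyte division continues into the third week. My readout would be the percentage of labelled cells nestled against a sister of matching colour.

Add an EdU injection 48 hours before each collection, and make your readout the percentage of labelled astrocytes that incorporate it, split by cortical depth. Your present measure would make day 20 look far too active. Expect something like one cell in five to be tightly paired at all your ages, despite clones growing little after day 7. Pairing also masks the concentration of new divisions in upper layers. Give it a separate panel on spatial organisation, with your distance cutoff stated, and answer the third-week question with EdU.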